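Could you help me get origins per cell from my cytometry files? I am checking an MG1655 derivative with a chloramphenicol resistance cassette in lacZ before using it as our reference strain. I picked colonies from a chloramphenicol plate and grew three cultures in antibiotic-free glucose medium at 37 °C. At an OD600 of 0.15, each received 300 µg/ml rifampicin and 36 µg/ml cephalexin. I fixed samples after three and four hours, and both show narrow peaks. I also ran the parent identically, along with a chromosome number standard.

The detail that matters is that rifampicin went into the flasks at sampling, so your files can be analysed in the ordinary way.

Counts become suspect when chloramphenicol is the drug used to stop initiation. It blocks translation promptly but lets origins go on firing for longer, which can lift the mean by something like a quarter while leaving the peaks narrow. Experience differs between laboratories, and anyone arresting cells that way should test both drugs on one divided culture. Your chloramphenicol was confined to the selection plate, many generations earlier, so you need neither that test nor an adjustment.

Here is how I would proceed.

1. Gate out debris and clumps, using the same criteria for both strains.
2. Assign a chromosome number to each peak using your standard.
3. Overlay the three-hour and four-hour histograms. Matching, discrete peaks indicate that the forks have finished. If they are still shifting, sample later in a fresh culture. A qPCR origin-to-terminus ratio close to one can settle any remaining doubt about completion, though it says nothing about how quickly initiation stopped.
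4. For each four-hour sample, divide the events in each peak by the total across peaks to obtain f(n), the fraction with n chromosomes.
5. Calculate Σ n·f(n) separately for every culture. Compare the derivative with its parent using cultures as the replicates, and show the spread alongside each average.
6. Report the values as origins per cell at drug addition, giving the drugs, doses and incubation time.

The estimate carries the usual assumption that rifampicin stops initiation promptly, which has not been shown to mean instantly. The drug can also fail when DnaA is hyperactive or strongly overproduced, but a marker in lacZ gives no reason to expect that. Go ahead with the data you have.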